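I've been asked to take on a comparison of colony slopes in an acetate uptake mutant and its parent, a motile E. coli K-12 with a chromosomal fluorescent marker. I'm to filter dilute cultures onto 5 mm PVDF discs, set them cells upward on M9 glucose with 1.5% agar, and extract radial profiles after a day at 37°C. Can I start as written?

What will the cells actually be standing on? The stiff material is one layer down, and stiffness down there needn't restrict anything on top. If things can shift about while a structure grows, its final form partly records where they happened to go.

Mine will be on PVDF, where K-12 can still use its flagella, perhaps in a film of moisture. I'd get uneven colonies, no two alike, and could overlook a small change in slope.

So I can't count on hard agar to immobilize them, and strain construction comes first. I'll delete fliC in the marked parent, remake the mutant from it, and use the ΔfliC parent as my control. I needn't touch flu or fimA to get reproducible shapes. Then I'll image wild type and ΔfliC at 24 hours, and begin once the deletion's outlines are circular and its profiles agree across directions.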